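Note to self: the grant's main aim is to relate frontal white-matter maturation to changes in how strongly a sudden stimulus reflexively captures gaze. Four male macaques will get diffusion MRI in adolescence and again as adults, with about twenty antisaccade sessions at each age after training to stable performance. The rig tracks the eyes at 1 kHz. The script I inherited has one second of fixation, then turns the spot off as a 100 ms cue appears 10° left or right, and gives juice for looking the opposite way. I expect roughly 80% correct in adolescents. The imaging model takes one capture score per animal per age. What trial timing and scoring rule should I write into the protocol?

Consider what an error means in the inherited script. The cue pulls gaze toward itself, a voluntary plan pushes the other way, and the monkey chooses when to move. At 80% correct, most saccades probably leave after the voluntary plan has taken over.

Now suppose the adults score 92%. Capture might have weakened, but they might simply wait longer or apply the rule faster. An unchanged reflex could produce both scores, and white-matter maturation could plausibly track either alternative. That threatens the main aim.

Tracker resolution is ample, and twenty sessions should supply thousands of trials. Training to stability reduces learning effects, although it cannot erase accumulated experience. Four animals limit the imaging inference, but more animals would not repair an ambiguous score. A fixed gap would produce more errors while still letting the monkeys wait.

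What we need is to compare ages after equal time spent seeing the cue. Saccades launched too early to use it should be guesses, at 50% correct. Those launched roughly 100 ms after it appears should be drawn toward it, pushing accuracy below chance, and later ones should recover, although results on this pattern differ between labs. That dip reflects capture, and the present script will sample it poorly. To fill it in, the monkey must start preparing before the cue arrives.

So write in an urgent antisaccade task, identical at both ages. Make fixation offset the go signal, present the cue after a random gap of 0 to 250 ms, and require movement within about 450 ms of the go signal. Keep the cue's position, duration and brightness fixed, and retain guesses. Fit accuracy against time from cue onset to saccade onset, pooling sessions, and score capture as the area of the dip below 50%, which remains informative even if its depth saturates. During initial training, check that each animal supplies plenty of trials between 50 and 200 ms, then freeze the deadline. I am fairly confident this measures capture better, though whether capture changes with age remains open.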